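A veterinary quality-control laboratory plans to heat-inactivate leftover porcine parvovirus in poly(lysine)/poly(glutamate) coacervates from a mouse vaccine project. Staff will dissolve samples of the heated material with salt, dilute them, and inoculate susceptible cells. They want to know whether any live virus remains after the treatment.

Question 1. When would infectivity be an inadequate way to judge this material?

It would be inadequate for choosing a vaccine formulation. Parvovirus partly released from such coacervates with salt and sucrose, then injected with alum, raises less IgG in mice than free virus even while unheated and infectious. That choice requires antibody measurements.

Question 2. Should this laboratory therefore add an immunization?

No, because its aim is to detect surviving virus, which is exactly what infection of cells reveals. Heated free virus can still raise IgG when it has no measurable infectivity. Finding antibodies would therefore not distinguish successful inactivation from failure.

Question 3. How should the staff carry out and interpret the test?

They should run the usual infectivity assay with an unheated positive control and uninoculated cells. A treated sample spiked with a little live virus confirms that the diluted salt and polypeptides permit detection. With valid controls, they should reject the treatment if infection appears, and otherwise report no infectious virus detected at the assay's stated limit.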